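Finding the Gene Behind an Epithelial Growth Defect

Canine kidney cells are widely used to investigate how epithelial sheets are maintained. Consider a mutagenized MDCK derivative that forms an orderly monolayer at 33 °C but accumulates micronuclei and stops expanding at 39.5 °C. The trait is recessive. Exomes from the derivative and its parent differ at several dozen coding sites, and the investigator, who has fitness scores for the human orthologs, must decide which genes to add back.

Growth in the cold does not prove that the responsible protein works there. It may be absent altogether and needed only in the heat. Discarding truncations therefore risks discarding the answer, as does favoring genes that are essential at 37 °C.

Begin by staining DNA, tubulin and actin after a day at each temperature. Retain all new homozygous or hemizygous protein-altering variants, including stops, frameshifts and canonical splice changes. Rank them by relevance to the defect, which here suggests chromosome segregation and neighboring processes such as DNA repair. Among the best matches, test both essential genes with conserved missense changes and badly damaged genes of any essentiality, even those with paralogs.

Wild-type cDNA should rescue, and mutant cDNA should fail. Next, look for the protein at 33 °C, derive parental knockouts at that temperature, and compare them at 33, 37 and 39.5 °C. A heat-sensitive knockout corrected by re-expression establishes a conditional requirement. Evidence for this mechanism in mammalian cells is limited, and thresholds may vary with cell type, so unstable essential proteins remain serious candidates.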